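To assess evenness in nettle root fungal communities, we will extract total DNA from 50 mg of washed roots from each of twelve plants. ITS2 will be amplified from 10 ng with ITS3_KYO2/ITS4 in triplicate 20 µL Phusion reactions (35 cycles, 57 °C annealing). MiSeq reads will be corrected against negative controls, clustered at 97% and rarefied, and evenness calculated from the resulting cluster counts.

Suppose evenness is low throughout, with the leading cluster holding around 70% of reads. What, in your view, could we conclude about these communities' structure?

At face value, a cluster holding 70% of reads suggests that each root system is dominated by one fungus, with a tail of rarer taxa. That reading requires the leading cluster to be fungal, and nothing in the described workflow establishes this.

Most DNA extracted from washed roots belongs to the plant, which carries many copies of its own ribosomal repeat. If that DNA were merely background, it would dilute all fungal templates alike and leave their proportions much the same. Here, however, it can be amplified. ITS4 is a broadly eukaryotic primer, and ITS3_KYO2 binds a conserved part of the 5.8S gene, giving wide fungal coverage without reliably excluding plants. With host template in excess and 35 cycles, nettle ITS2 could readily supply most of the reads, and it would collapse into one large cluster in all twelve samples.

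None of the later steps would remove it. Negative controls contain no nettle DNA, triplicate reactions repeat the same bias, and rarefaction preserves the host's share on average. The effect on the answer could be large, since the remaining 30% of reads might represent a very even fungal community.

Assign taxonomy against a reference that includes plants, checking the leading sequence against Urtica directly. Remove all non-fungal clusters, then rarefy and recalculate evenness. If 70% of reads are host, you will need roughly three times the sequencing to retain the intended fungal depth, or else a host-blocking clamp or more selective primers. Should the leading cluster prove fungal, you could report dominance of ITS2 reads, which is only an approximate guide to biomass.

As it stands, the result would not establish low fungal evenness, because the dominant organism may well be the nettle itself.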